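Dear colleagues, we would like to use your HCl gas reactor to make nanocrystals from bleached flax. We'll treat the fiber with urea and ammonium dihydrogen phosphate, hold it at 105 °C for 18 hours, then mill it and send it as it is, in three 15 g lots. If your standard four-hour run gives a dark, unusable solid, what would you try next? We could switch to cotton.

Thank you for including the preparation. Because the samples come straight from the oven, we would be gassing everything that heating hasn't removed. Additives that break down slowly can remain long after a sample dries, and can make a perfectly suitable raw material seem at fault.

Your lots will probably retain much of their urea, and switching fiber would preserve that problem. Cotton itself, after an incomplete cure with urea and sodium phosphate, turns irreversibly black almost the moment it meets room-temperature HCl, however dry and white it was. Urea-derived residues are the suspected reason. Flax with ammonium phosphate probably shares the risk, but that needs checking.

We would therefore try a longer cure, preferably before you send full lots. Set aside a gram at 18 hours, and keep the remainder at 105 °C with ventilation, weighing until its mass has almost stopped changing. Allow two to three days, but trust your curve, since those times come from a different formulation. Send a gram of that too, and we will expose both. If the early sample blackens and the later one barely changes, cure all three lots to that plateau.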